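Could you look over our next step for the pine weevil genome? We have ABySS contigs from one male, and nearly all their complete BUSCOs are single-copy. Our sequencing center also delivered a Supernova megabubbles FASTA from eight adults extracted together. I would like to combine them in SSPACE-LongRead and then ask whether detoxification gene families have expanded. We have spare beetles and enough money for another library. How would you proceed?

The standard move is to scaffold with the longest assembly available, but yours contains alternative haplotypes that can end up as separate genes. Expect many, perhaps most, complete BUSCOs to double artificially, mimicking the expansions you are seeking.

Spend the money on linked reads from one beetle. Export with --style=pseudohap2 and choose one of the two files. Extra alleles can persist there too, so measure BUSCO duplication, map reads to find half-depth stretches, and compare total length with that beetle's k-mer genome size. If they point to redundancy, run Purge Haplotigs and measure again before scaffolding.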